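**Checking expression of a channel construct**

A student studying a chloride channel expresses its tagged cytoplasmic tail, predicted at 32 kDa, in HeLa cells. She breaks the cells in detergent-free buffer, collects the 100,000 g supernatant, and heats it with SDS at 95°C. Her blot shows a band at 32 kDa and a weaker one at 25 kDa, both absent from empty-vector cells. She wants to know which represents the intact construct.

The usual approach is to take the band nearest the predicted mass as intact and a smaller band as a possible fragment. Its weakness is that mobility does not always report chain length. Proteins with many transmembrane helices can run below prediction, and heating them in SDS can create a dominant aggregate slightly higher up. Their bands should be assigned only after comparison with an unheated sample extracted cold in mild detergent.

Here the construct contains only the cytoplasmic tail, and it was recovered in the soluble fraction. The helices responsible for that behavior are absent, so the ordinary reading applies and the heated preparation can stay.

The student should treat 32 kDa as the intact construct and 25 kDa as a likely cleavage product. She can confirm this by probing with antibodies against both ends of the construct. The intact chain should react with both, whereas a fragment will usually have lost one. Preparing fresh lysate on ice with protease inhibitors will help show whether cleavage occurred after lysis.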